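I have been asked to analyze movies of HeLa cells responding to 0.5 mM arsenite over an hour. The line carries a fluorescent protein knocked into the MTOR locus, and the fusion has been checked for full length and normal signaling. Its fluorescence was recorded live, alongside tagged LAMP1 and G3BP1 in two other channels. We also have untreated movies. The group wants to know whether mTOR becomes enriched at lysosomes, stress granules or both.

Can one mTOR channel report on both compartments? With immunofluorescence I would doubt it. After arsenite, clone 7C10 shows lysosomal mTOR, whereas the granule pool takes a different antibody, such as sc-1549-R, so I would need parallel coverslips.

These movies record light from the tag itself. No antibody has to bind anything, so antibody preference cannot hide a pool. The ordinary colocalization analysis is appropriate.

I will subtract background and check for bleed-through, particularly from bright G3BP1 foci. Then I will draw LAMP1 and G3BP1 masks in every frame, without consulting the mTOR channel, and set aside pixels where the two overlap. For each mask, enrichment is the mean mTOR fluorescence inside it divided by the mean in nearby cytoplasm. I will plot both ratios over time for each cell, using the untreated movies to check whether imaging alone changes the distribution.

An endogenous tag may be dim, so I will describe a ratio near one as no detectable enrichment. The existing movies are enough to get started.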